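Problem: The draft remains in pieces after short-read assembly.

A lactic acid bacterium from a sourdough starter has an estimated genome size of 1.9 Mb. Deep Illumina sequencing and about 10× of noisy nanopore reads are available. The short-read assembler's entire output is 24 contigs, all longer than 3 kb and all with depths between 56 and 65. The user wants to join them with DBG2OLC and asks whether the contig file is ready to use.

Diagnosis: Contig files need thinning when they contain misleading anchors, as is common with large, repeat-rich genomes. There, unusually deep contigs are probably collapsed repeats that make unrelated long reads appear to overlap. Very shallow ones are often erroneous, and very short ones carry little information. The remedy in that case is to plot depth against length and keep only the single-copy band, above about 300 bp.

Here every contig is several kilobases or more, and all lie in one narrow depth range. There are no suspect anchors to remove, and tightening the limits until something dropped out would only waste good ones.

Action: Use all 24 contigs as they are. Supply long reads of at least 1 kb and begin with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`, adjusting if necessary. Give the same contig file to the consensus step, then polish with the Illumina reads. Confirm that the total length is near 1.9 Mb, that BUSCO recovery is high, and that short reads map in proper pairs at even depth.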